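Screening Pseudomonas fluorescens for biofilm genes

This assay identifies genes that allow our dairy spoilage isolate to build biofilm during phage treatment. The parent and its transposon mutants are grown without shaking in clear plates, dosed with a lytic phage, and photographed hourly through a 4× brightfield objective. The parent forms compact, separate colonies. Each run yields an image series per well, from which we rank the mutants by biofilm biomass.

A quick tally of dark pixels could score the most defective mutants as normal, because lysed cultures can form large aggregates without any matrix.

1. Include a matrix-null strain, with and without phage, throughout the run. Its infected wells define what must not count. Redundant matrices may require several deletions, and a regulatory mutant may retain some matrix.
2. Inspect those wells first. Evidence for this effect comes from another species, so the filter may be unnecessary here.
3. Invert, normalize local contrast, blur, threshold at one fixed value, and median-filter, so that all wells yield comparable objects.
4. Set one upper area limit above mature parent colonies and below the null strain's aggregates. Removing specks would leave these large objects untouched. If sizes overlap, label the matrix instead.
5. Sum inverted intensity within retained objects. Record aggregates separately, because they are a real phenotype.
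6. Test on reserved wells to catch overfitting. The infected null should read almost zero, genuine colonies should remain, and nearby limits should preserve the ranking.
7. Confirm hits with a matrix stain, because size is indirect evidence.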